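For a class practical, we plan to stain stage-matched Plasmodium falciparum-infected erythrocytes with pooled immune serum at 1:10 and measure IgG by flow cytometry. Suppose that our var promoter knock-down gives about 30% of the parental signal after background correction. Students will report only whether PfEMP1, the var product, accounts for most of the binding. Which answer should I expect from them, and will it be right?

Best answer: Your baseline is something disabled, and such controls often keep part of what they supposedly lack. Periodate-treated glycoproteins, for instance, are used as sugar-free controls even though some of their sugars withstand the oxidation.

The var knock-down probably keeps some surface PfEMP1 too. Antibody bound to it gets counted under other antigens, so subtraction understates PfEMP1's share. To mislead anyone, though, that error must be able to change the conclusion. Your students are asking only whether the share exceeds half. Subtraction already gives 70%, and allowing for leftover PfEMP1 could only raise it.

So expect "yes", and mark it correct. Stain the two lines in parallel, subtract the uninfected-cell and malaria-naive serum backgrounds, and have the class calculate (parental − knock-down)/parental and compare it with 0.5. The two preparations you have planned are enough.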